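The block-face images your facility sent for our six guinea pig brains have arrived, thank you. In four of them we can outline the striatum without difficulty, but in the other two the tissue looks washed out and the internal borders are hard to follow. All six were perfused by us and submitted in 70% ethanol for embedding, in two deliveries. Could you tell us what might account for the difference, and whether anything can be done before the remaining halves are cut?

The likeliest explanation is a difference in fixation or processing, especially if both pale brains came in the same delivery.

- Longer storage in ethanol or longer clearing can extract lipid and reduce contrast, so please send us fixation and ethanol times to compare with our records.
- Incomplete dehydration or infiltration leaves soft, chalky tissue, which reprocessing can usually improve.
- Overexposure or glare would wash out the wax too. Exposure is easily corrected. Faint anatomy under strong knife lines suggests the light was reflecting straight into the camera, as at exact Brewster alignment. Moving it a few degrees, with the polarizer kept in place, may restore contrast, though going too far reveals buried tissue.

Please hold the remaining halves while we compare the raw images and inspect the blocks, then test one face at several light angles. Contrast lost in processing may not return, so the fallback is to collect regular sections for Nissl staining and register them to the photographs.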